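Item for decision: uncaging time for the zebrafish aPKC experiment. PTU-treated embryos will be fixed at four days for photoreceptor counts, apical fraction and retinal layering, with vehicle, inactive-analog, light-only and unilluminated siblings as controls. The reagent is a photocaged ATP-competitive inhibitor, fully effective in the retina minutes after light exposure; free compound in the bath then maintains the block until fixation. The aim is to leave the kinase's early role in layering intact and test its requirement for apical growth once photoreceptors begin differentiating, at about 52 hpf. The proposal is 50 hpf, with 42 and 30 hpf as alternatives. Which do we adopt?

Embryos uncaged at 30, 42 or 50 hpf will all be inhibited from the start of photoreceptor differentiation until fixation. What separates them is how much earlier development also goes without aPKC. At 30 hpf the retina is largely a proliferating neuroepithelium that depends on apical polarity, and at 42 hpf many cells are still dividing and finding their layers. Inhibition at either time risks misplacing cells or changing how many photoreceptors are born. Counts and apical fraction would both register that, and I could not tell a direct growth defect from the consequences of a disordered retina.

An earlier start would be worth that risk only if the drug needed hours to accumulate or act. Here it is fully effective in the retina within minutes, so 50 hpf leaves nearly two hours in hand. Nor should the block fade, because free compound remains in the bath. A few advanced cells may begin differentiating slightly early, but nearly all apical growth up to four days will still fall under inhibition.

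Treated embryos also receive light, solvent and a caged chemical. The light-only group covers photodamage, which matters for photoreceptors, while vehicle and inactive analog cover the solvent and general chemical effects. Unilluminated siblings would reveal meaningful leakage from the cage. PTU is shared, so it cannot by itself produce a difference between groups.

Layering is not entirely finished at 50 hpf, and aPKC may help maintain it afterward, so some disturbance remains possible. Both alternatives would increase that risk, however, and layering is already being scored in the same embryos. If the layers and counts hold while apical fraction falls, the result will support a requirement in apical growth. A timing pilot would add little to what the experiment itself will show.

We should adopt 50 hpf, with the controls as proposed.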